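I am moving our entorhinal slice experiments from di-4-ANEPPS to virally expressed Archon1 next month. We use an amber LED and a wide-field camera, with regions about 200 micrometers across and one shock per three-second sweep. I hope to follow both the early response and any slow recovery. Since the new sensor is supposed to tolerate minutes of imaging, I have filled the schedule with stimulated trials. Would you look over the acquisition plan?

Make room for unstimulated trials, because your baseline may get worse after the switch. Those minutes of imaging apply to laser-illuminated individual cells. Amber light drives Archon1 weakly, and your regions also contain background fluorescence. Budget for a fall of several percent per sweep, where the dye might lose about one. Even a good response can be smaller than that. Few recordings support this forecast, so let your own decide.

1. Interleave shock-free sweeps in every field, with identical LED power and length.
2. Work out 100 × (F_start − F_end) / F_start before any filtering, and log resting brightness and absolute loss.
3. Put an unlabeled slice under the same filters, since fading autofluorescence is a plausible but unproven contributor.
4. Take stimulated minus unstimulated, divided by resting fluorescence. If you subtract a fitted exponential instead, leave the response and a generous tail, at least several hundred milliseconds, out of the fit.
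5. Run the correction on a shock-free sweep you held back. Do not interpret slow recovery features that are no bigger than its residual.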